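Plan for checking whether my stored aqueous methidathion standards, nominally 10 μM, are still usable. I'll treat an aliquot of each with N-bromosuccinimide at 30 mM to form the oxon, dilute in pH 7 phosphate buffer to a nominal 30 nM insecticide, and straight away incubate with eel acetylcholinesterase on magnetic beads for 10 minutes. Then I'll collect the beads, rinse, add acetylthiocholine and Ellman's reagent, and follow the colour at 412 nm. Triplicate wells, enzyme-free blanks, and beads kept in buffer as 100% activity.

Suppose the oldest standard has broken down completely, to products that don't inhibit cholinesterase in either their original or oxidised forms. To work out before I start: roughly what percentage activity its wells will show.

N-bromosuccinimide converts the P=S group to P=O, and the resulting oxon inhibits the enzyme, slowing colour formation. With no insecticide left, I'd expect 100% activity only if everything else in the aliquot were harmless.

But the oxidant is in 3,000-fold excess and I haven't quenched it. Going from 10 μM to 30 nM is about a 330-fold dilution, leaving roughly 90 μM. The breakdown products can consume very little, and immediate use gives little time for decay. That is a vast excess over enzyme, and N-bromosuccinimide rapidly oxidises tryptophan, which acetylcholinesterase needs for substrate binding. Rinsing won't reverse the damage, and my buffer-only reference never experiences it.

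So the oldest standard will probably show well below 100% activity, possibly near zero, although the exact figure needs measuring. A fully degraded standard could pass as usable. I'll quench with excess ascorbate before adding beads, and take insecticide-free water through the same treatment. Once that control matches the buffer wells, the degraded standard should read about 100%, with a fresh standard confirming inhibition.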